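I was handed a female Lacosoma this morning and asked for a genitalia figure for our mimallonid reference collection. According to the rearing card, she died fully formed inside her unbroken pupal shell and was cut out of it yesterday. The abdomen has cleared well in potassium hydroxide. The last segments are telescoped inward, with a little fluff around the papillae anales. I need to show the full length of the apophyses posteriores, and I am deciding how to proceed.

Most people would brush off the fluff, draw out the segments and then take the picture. Would that lose anything here? It could in a female that might have mated, since extension can empty pouches of setae apparently left by the male, and I would then photograph her retracted first. This one never left her pupa, so the fluff has to be hers. I will clean her, extend the segments gently while they are soft, stain lightly and make the figure as usual.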